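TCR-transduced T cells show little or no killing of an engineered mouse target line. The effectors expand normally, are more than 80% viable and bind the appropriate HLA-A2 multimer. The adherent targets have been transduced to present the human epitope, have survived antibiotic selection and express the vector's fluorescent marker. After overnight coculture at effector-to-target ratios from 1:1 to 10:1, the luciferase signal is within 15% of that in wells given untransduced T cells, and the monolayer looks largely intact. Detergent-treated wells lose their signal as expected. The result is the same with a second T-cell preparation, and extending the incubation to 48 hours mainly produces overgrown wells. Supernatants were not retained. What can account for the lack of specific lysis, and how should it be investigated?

Most likely the targets aren't displaying enough of the peptide-HLA complex. Antibiotic resistance and fluorescence show only that the vector is expressed. Surface A2 may be missing or low, mouse cells may not process the epitope, or a tethered peptide may be poorly seated. Next come poor CD8 engagement, particularly mouse CD8 with fully human A2, then effectors that bind multimer but signal weakly, and finally resistance to lysis.

Stain the targets for A2, then repeat the overnight coculture with unpulsed targets, targets pulsed with 1 µM peptide, and pulsed and unpulsed T2 cells. Include untransduced effectors and an anti-CD3 control. Seed about 5,000 targets per well in a 96-well plate to avoid overgrowth, and save supernatants for IFN-γ.

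If A2 is low, introduce or sort for it, ideally with human β2-microglobulin. If pulsing rescues killing, verify the antigen construct and try IFN-γ pretreatment, a ubiquitin-fused minigene or a single-chain trimer. If only T2 cells stimulate, suspect HLA density or design, and match the α3 domain to the effectors' species.

Pulsing may not rescue a faulty trimer. If yours is an A2/Kb trimer, check its map, because versions with mouse β2m and either Y84A or a disulfide trap can fail to stimulate at all. Build it with human β2m, native Y84 and H74L, which may stabilize the complex. Which change matters is unknown, so confirm recognition with your epitope.

A response to anti-CD3 alone points to the TCR or its CD8 dependence, so titrate peptide on a validated, CD8-compatible target. IFN-γ without lysis suggests resistant targets or too few CD8 effectors. Check the CD8 fraction and CD107a, and change the parental line if both are good.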